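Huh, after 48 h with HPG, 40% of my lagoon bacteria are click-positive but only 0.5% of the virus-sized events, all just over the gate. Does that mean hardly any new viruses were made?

No, plenty of new viruses could have been made without being bright enough to see. A small phage carries roughly a thousandth of the protein of a bacterium or less, so labeling that lights up cells can leave virions below detection. With everything just over the gate, your 0.5% is either background or the upper tail of a dim population.

First compare it with a no-HPG incubation clicked the same way. If that also gives around 0.5%, you have no detectable labeling. Overlay the whole distributions too, since a small shift in the median can reveal labeling that a gate misses. A clicked, virus-free blank will show whether dye or copper precipitates contribute events.

Poor sensitivity is my best bet. Your bacteria show that the HPG and basic chemistry work, but a longer, oxygen-free click with dilute dye can brighten virions and lower background. Exchange them into clean PBS and bubble buffers and reagents with argon to preserve the catalytic Cu(I). Click for six hours at room temperature, capped and dark, with 0.1 µM AF647 picolyl azide, 0.5 mM copper sulfate, 2.5 mM THPTA, and 25 mM each of aminoguanidine and fresh ascorbate. Six hours isn't always needed, so compare with 30 minutes, each with its own no-HPG control. Wash thoroughly on a 100 kDa filter to remove free dye, counting before and after to check recovery. Trigger on the DNA stain and dilute enough to avoid coincident events.

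The label may also be sparse. Ambient methionine competes with HPG, some viruses come from hosts that take up little of it, and older particles dilute the new ones. HPG can also reduce phage yield. Try a few concentrations, say 1, 10 and 50 µM, sampled at 12, 24 and 48 hours, with total cell and virus counts alongside untreated bottles.

The most decisive control is a cultured phage grown with HPG in methionine-free medium and processed identically. If you can't see that, your lagoon result says little about production. Choose a modestly sized one such as T7, since a large phage would flatter your sensitivity. If cytometry can't resolve it, try epifluorescence microscopy with long exposures.

For production itself, run a virus reduction assay, because steady total counts can hide rapid production balanced by decay.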